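A biosensor assay is meant to measure how much antigen binds to antibodies held on a tip. I've been reading that some antibodies, when held noncovalently, fall off faster once antigen binds. A reference tip in buffer misses the extra loss, so binding reads low.

Printed gene-delivery arrays also rely on things staying put, with one construct dried onto each tiny island. Rinsing around the time cells are added can contaminate neighbouring islands, possibly by shifting vector or loose cells. The mechanisms differ, but in each a quiet preparation says little about attachment during the next step.

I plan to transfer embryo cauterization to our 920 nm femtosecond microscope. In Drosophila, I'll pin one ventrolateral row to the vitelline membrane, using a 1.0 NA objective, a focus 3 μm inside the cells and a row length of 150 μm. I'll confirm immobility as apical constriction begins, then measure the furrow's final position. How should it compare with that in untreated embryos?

My check comes before the attachment is challenged. Like the reference tip, it samples the easy condition, since lateral ectoderm barely moves that early anyway. The later ventral pull is my equivalent of the antigen or the rinse. An intact row should draw the furrow toward its own side. If it releases, I'd expect a more nearly normal position, and would underestimate how much the flank matters.

The reading can't tell me how to strengthen the hold. That comes from experience with 1,030 nm cauterization, where focusing 2–5 μm deep gives passing resistance and focusing at the epithelium–membrane interface holds throughout invagination. I suspect our optics will behave similarly, but must recalibrate. I'll aim at the interface, follow its curvature, and adjust power and exposure there. Then I'll film the whole invagination, and interpret final furrow position only where a kymograph shows that the row never resumed moving.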